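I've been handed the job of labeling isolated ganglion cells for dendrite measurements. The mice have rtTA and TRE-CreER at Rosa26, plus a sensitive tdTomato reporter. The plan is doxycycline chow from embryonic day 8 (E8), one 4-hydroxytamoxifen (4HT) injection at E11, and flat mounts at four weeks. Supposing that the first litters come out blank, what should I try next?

My instinct is to double the 4HT. But this system has two switches in series, and the first sits untouched while the embryo goes through its early development. An inducible promoter left off that long may no longer turn on, probably because it has been epigenetically shut down.

For me that means the Tet promoter, and 4HT can only activate CreER that has already been made. With these alleles, doxycycline begun after about E5 gives few or no ganglion cells. I could climb through a whole dose series, see nothing, and wrongly blame the reporter.

So the thing to move is the doxycycline, to E2–E4, even though I don't want recombination until E11. I'll check plugs daily and start at E3, piloting 1 mg/mL in the water through E12. Litters on doxycycline from conception plus 4HT will be my positive controls, and doxycycline-only litters will show background. I'll judge across several litters, since even a good sparse regimen leaves about a third of retinas blank. Only with that schedule fixed will I vary the 4HT.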